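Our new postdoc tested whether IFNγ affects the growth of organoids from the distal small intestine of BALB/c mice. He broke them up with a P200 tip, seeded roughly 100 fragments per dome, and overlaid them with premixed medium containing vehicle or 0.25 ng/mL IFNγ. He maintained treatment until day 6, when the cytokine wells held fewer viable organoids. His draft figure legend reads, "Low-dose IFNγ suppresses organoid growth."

This design cannot support that legend. Tissue that has just been broken apart is unusually sensitive to IFNγ, and a dose that lowers establishment then leaves it intact when given 90 minutes later. His missing organoids may simply be fragments that never recovered from passage. Identical pipetting of the controls does not settle the matter, since damage and cytokine interact.

The essential correction is to leave IFNγ out of the first feed. He should overlay each dome with 500 µL of plain EGF, Noggin and R-spondin medium, wait 24 hours to clear the 90-minute mark comfortably, and count what has established. Treatment then starts on day 1, is refreshed on day 3, and ends on day 5. His original six-day exposure risked stem cell depletion, which can appear after five days, although four is only a practical compromise.

On day 6, he should score area as well as number. An equal-ratio split on day 7, counted on day 10, gives relative growth as treated divided by vehicle. If losses persist, he should try longer recovery or less cytokine.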